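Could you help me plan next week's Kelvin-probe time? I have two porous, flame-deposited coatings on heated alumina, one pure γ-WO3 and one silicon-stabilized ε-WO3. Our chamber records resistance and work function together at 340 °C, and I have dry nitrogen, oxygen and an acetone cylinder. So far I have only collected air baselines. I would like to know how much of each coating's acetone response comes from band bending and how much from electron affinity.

Plan for the possibility that your γ coating will have no oxygen calibration. People usually vary oxygen in dry nitrogen and attribute everything to band bending, but flame-made, undoped γ-WO3 can give a resistance–work function curve that doubles back. Oxygen adsorbing as molecules may be altering surface dipoles. Fitting that curve would give you affinity shifts whose size and even sign depend on the points you kept.

1. Begin with SnO2 to confirm that your chamber reproduces classical band-bending behavior.

2. Take each coating from 0 to 20% oxygen and back. Graph R against oxygen, then φ against oxygen. Accept a reference only if both rise reversibly and ln R is linear in φ. Otherwise, show the points unfitted. Your ε coating may pass, but its line cannot stand in for the γ coating's.

3. Hold oxygen fixed using dry air, and step acetone from about 0.1 to 40 ppm.

4. Fit each acetone series to ln(R/R_air) = Δφ/(mkT). Your kT is 53 meV, making one resistance decade about 122m meV. This plot can be straight even when the oxygen test fails, and its slope is then your better guide to transduction.

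5. Compute Δχ = Δφ − m_ref·kT·ln(R/R_air) only if the reference slope is independently validated and the bulk is unchanged. Failing that, give a range across plausible slopes.

A straight line with m around one fits depletion-controlled transport, though it cannot exclude a dipole term that grows in proportion. If m is far below one, or φ levels off while R keeps dropping, band bending alone is probably insufficient. Watch for this on the ε coating. Measure your probe's noise floor and get spectroscopic support before crediting either affinity or subsurface states.

These expectations rest on little evidence, and neither the molecular oxygen nor the subsurface explanation is established. Let your own sweeps decide, and use the oxygen line for any coating that passes.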